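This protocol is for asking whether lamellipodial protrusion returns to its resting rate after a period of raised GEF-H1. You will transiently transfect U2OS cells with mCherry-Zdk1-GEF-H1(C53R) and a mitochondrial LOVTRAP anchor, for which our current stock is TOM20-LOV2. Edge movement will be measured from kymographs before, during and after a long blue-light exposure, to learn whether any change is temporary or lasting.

Most people would first switch off the lamp and compare kymographs from before and after. However, GEF-H1 can remain cytosolic in the dark, making a temporary effect look permanent. Step 5 is the essential safeguard.

1. **Use NTOM20-CCL-moxBFP-CCL-LOV2 for a fresh setup.** The plain anchor tends to clump and recaptures badly, though the evidence is only anecdote and the benefit of switching hasn't been pinned down.

2. **Pilot an existing plain-anchor setup before rebuilding.** Image cargo before light, after release and through about 30 dark minutes. Try both your intended exposure and a brief pulse giving similar release, because the cause of failure is an open question. If only the long exposure fails, try a shorter one. If failure follows expression, try another plasmid ratio. If it follows aggregates, test both anchors side by side. If recapture is complete, keep the stock anchor.

3. **Plan on double the cells.** After prolonged light, even the redesigned anchor recovers this cargo in only around one cell in two.

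4. **Record a baseline and a full light cycle.** Give about 3 μW at about 427 nm for 30 minutes for gradual release. Dim in three steps across 10 minutes, then leave about 33 minutes of darkness. These timings are serviceable, though others may recapture just as well.

5. **Score cargo return in every cell first.** Use epifluorescence and a region away from the nucleus and dense mitochondria, so that the reading reflects free cargo. Require a rise in light, then a fall toward baseline as mitochondrial signal is restored. A cell that fails has never had its stimulus withdrawn.

6. **Analyse protrusion in the cells that pass.** Report the exclusions so readers know which cells the result describes. Call the effect reversible if protrusion returns to its resting rate as cytosolic cargo falls.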